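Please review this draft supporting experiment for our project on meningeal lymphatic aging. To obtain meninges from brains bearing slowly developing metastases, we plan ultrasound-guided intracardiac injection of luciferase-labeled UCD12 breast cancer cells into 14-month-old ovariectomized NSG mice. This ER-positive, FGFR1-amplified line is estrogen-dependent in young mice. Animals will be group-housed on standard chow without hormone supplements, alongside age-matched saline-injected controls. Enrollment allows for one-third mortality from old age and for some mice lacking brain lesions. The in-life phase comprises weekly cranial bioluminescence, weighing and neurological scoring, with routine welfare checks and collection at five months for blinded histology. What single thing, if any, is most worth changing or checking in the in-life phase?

My first worry is whether an estrogen-dependent line will grow in ovariectomized mice without supplements. Dependence in young animals does not settle its behavior in an aged brain, though. FGFR1 amplification can support growth under estrogen deprivation, and the brain supplies both FGF ligands and locally made estrogen. Adequate take is partly a guess on my part, but slow growth is intended and enrollment allows for mice without lesions. Adding estradiol would alter the aging physiology under study and risk urinary complications, so I would leave it out.

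Nineteen months is old for NSG mice, but age-related deaths are budgeted. Ultrasound guidance makes a missed ventricle unlikely, and saline controls cover the procedure itself.

Once in the left ventricle, however, only a minority of the cells reach the brain. The rest go to bone, liver, adrenals and other organs, where they have five months to grow in an immunodeficient host. ER-positive breast cancer readily colonizes bone. Cranial imaging would miss most of that disease, while weighing and welfare checks would detect it late. Spinal lesions could produce deficits that I would wrongly score as brain disease, and systemic tumor burden could cause losses beyond the allowance for old age.

That unseen burden also affects the meninges I want to collect. Systemic disease or cervical deposits could change lymphatic drainage independently of brain lesions, and saline controls cannot separate those effects. Terminal histology can distinguish brain lesions from skull or dural deposits contributing to the head signal, but it cannot reconstruct what was growing elsewhere over the preceding months.

Unrecorded extracranial metastasis is therefore the risk I would act on. I would extend the weekly bioluminescence to the whole body, with dorsal and ventral views in the same anesthesia session, so that this burden informs both humane endpoints and interpretation of the meninges.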